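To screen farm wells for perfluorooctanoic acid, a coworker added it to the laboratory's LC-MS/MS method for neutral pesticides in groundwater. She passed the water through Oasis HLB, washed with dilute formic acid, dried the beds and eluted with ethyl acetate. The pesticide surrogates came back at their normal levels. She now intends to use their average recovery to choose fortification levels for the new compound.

The surrogates cannot vouch for this acid. HLB eluted this way may deliver very little of it while delivering the pesticides completely. That expectation comes from limited urine evidence, so check it in well water.

Try Bond Elut Plexa next to HLB, each with blanks, three samples fortified before extraction and three extracts fortified afterwards. Divide the sample-spike area by the extract-spike area and multiply by 100 for recovery. Keep the pesticides in the mixture, as polar neutrals may suffer on Plexa. Fix fortification levels only after those results have determined the cartridge.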